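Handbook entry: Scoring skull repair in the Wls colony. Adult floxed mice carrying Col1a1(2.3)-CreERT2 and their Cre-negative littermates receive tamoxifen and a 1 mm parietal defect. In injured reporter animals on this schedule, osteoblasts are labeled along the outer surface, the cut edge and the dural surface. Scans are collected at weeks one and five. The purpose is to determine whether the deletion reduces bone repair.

1. Check the driver's reach. Pooled microCT can hide a loss when deletion spares the dural surface, the source of over half the new bone. This driver covers all three sites, so microCT can serve as primary without separate histological tracing.
2. Apply one region size and threshold to every scan, so that animals are comparable. Include the defect margins, because bone also grows there.
3. Measure bone volume and closure blind to genotype, to avoid biased outlines.
4. Compare genotypes using one value per mouse at each time, because the animal is the experimental unit.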